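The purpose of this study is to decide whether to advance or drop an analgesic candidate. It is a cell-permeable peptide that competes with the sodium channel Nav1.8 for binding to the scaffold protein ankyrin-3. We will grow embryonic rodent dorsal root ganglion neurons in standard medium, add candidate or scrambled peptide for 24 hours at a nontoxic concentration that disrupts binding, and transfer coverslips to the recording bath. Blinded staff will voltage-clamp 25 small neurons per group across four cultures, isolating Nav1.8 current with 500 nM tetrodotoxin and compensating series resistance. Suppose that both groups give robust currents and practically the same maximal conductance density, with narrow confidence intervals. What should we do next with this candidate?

Your amplifier will report how much Nav1.8 current the cell body can pass when driven from a favourable holding potential. That reflects the number of working channels there, whereas pain relief depends on whether sensitised endings and axons still send spikes.

Could the null be technical? Tetrodotoxin also spares Nav1.9, and poor clamp distorts large currents, but robust, slowly inactivating currents with compensation make a hidden large difference unlikely. The peptide could wash out in the bath, although channels lost over 24 hours would probably not all return within minutes. Washout matters more for any rapidly reversible effect on gating.

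Gating itself is a bigger gap, because maximal conductance says little about how many channels are available at working voltages. For illustration, with an inactivation slope of 6 mV, a 10 mV negative shift would cut availability at the old midpoint from 50% to about 16%, while leaving your maximum untouched.

Then there is the assumption that an unstimulated embryonic cell body needs ankyrin as a painful nerve does. Ankyrin-3 anchors sodium channels in particular stretches of membrane, so displacing it could thin out axonal channels without changing the somatic total. Inflammation also increases Nav1.8 activity and delivery to the surface, and your cultures receive no such challenge. A peptide that blocked only that increase could be a useful analgesic and still give exactly your result.

I would therefore hold the candidate for one deciding experiment. I am fairly confident that it leaves baseline somatic conductance alone, but dropping it now risks discarding something that works. Compare it with scrambled peptide in adult sensory neurons, with and without inflammatory mediators, measuring spikes evoked by stimulating the axons. Keep peptide in the bath, and include a selective Nav1.8 blocker to show that this firing depends on the channel. Advance the candidate if it reduces sensitised firing, and drop it if the blocker works while the peptide clearly does not.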